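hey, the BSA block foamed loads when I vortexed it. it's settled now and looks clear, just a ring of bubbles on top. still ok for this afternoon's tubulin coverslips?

Yes, it's fine, go ahead and use it. BSA foams very easily, and the little that denatures in the bubbles won't make any difference to blocking. Just pipette from below the ring so you don't carry bubbles onto the coverslips, where they can leave unevenly stained patches.

Next time, sprinkle the powder onto the buffer and leave it on a roller for 10 to 15 minutes, and it'll dissolve with hardly any foam.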